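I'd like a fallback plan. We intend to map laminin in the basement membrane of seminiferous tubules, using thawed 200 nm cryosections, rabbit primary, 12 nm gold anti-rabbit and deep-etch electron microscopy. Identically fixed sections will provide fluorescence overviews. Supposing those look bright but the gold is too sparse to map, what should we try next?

The usual suspect is an epitope ruined by fixation, but bright staining after identical fixation would clear it.

Consider instead what your reagent must pass through. Plenty in the solution can mean very little at the target. A chemical aimed at a transporter's inner face, for example, can seem a weak inhibitor until detergent lets it through the membrane.

Your matrix may be holding back the gold, making abundant laminin look patchy. That probably explains sparse agrin labelling in kidney, though your tissue needs its own test.

Try an unconjugated bridging antibody between primary and gold. Start with goat anti-rabbit IgG for two to three hours at your fluorescent secondary's concentration, wash, and switch to gold anti-goat, about 1:15 for two hours. Block with IgG-free BSA. If bridging helps, counts per membrane length should exceed those with two layers, while no-primary and no-bridge sections stay nearly bare.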